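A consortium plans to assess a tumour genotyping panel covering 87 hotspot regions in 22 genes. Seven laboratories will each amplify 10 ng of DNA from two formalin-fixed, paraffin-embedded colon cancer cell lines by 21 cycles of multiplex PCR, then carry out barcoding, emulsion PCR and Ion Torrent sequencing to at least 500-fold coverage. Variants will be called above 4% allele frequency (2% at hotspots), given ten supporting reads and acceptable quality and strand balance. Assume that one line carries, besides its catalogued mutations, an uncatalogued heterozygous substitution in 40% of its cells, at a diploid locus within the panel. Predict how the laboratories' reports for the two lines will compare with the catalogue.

Let's begin with the expected allele frequency. A heterozygous substitution at a diploid locus in 40% of cells occupies 20% of the alleles. At 500-fold coverage we expect about 100 supporting reads, well clear of both the ten-read requirement and the 4% threshold.

Could we lose it through sampling? Ten nanograms contains roughly 3,000 copies of the locus. Even if fixation leaves only a tenth amplifiable, we start with about 60 mutant copies among 300. Combined with read sampling, that gives a standard deviation of roughly three percentage points, nowhere near enough to hide it.

Next we ask whether an extra call could be an artefact shared by all seven laboratories. They use the same primers and chemistry, so agreement alone would not prove a variant real. However, formalin deamination and polymerase errors generally produce scattered, low-frequency changes, and Ion Torrent's recurrent errors are mainly insertions and deletions in homopolymers. To imitate this variant, an error would have to produce the same substitution in a fifth of the reads, on both strands, in only one of the two lines. A systematic sequence-dependent error should affect both lines. Such artefacts might add an occasional call near the threshold, but they would neither explain nor remove a substitution that we have assumed is present.

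We therefore expect all seven laboratories to report the catalogued mutations covered by the panel in both lines, and to report the same additional substitution at about 20% in the line that carries it. The other line should match its catalogue. The extra call will look like a false positive if scored strictly against the catalogue, but it is a correct detection of a subclone. An independent assay such as digital PCR would let the consortium document it and update the reference genotype.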